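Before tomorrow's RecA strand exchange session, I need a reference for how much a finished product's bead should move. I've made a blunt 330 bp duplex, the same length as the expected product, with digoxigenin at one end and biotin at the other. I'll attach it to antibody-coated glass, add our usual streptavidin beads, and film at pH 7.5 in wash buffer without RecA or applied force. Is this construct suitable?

Use the blunt duplex as it is. Single-stranded tails matter when a RecA filament must invade a short immobilized target in a force-free assay, because fully paired targets seldom react at pH 7.5. Your reference acquires its bead through biotin binding and never has to undergo exchange. It should be fully duplex, just like the product it represents. Exclude stuck beads and those with asymmetric motion, record with the same camera settings as tomorrow's reactions, and use the resulting distribution of Brownian motion to identify products.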